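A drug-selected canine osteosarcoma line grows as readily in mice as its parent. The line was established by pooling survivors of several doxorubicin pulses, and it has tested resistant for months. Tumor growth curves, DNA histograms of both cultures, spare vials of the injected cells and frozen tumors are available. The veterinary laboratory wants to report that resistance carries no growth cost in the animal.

Measure the selected population's share of the injected cells and of each tumor before reporting that resistance is free of cost. A culture can keep testing resistant while harboring many parental-like cells. If these build the tumors, matching growth curves say little about the resistant cells.

Look in the histograms for a G1 peak peculiar to the selected culture. Sort the peaks, profile their copy number separately, and retest resistance. If the extra peak overlaps parental G2/M, exclude doublets and look for its own G2/M at twice the signal. If DNA content does not differ, seek a distinguishing genetic variant.

Run DAPI-stained nuclei from the inoculum and every tumor, using normal dog and mouse cells to locate the reference peaks. Divide selected-population nuclei by all canine tumor nuclei. Where host and tumor peaks overlap, use a dog-specific DNA assay instead. Confirm ancestry with a second marker, since ploidy can change.

A falling share indicates a disadvantage in this mixture and host. To learn whether the resistant cells can grow alone, purify them and inject them separately.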